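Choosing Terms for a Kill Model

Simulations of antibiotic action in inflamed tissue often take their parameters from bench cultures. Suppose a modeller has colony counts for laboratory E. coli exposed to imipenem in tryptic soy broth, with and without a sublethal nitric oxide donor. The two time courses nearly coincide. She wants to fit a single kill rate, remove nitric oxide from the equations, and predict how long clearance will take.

Dropping the term could make clearance look too fast. Rich broth apparently lets NO-treated cells retain the proton motive force that killing requires. Before simplifying, repeat the same doses on exponential cells grown and treated in minimal salts with 0.4% glucose. In both media, include a nonlethal uncoupler (about 50 µM CCCP) as a positive control, measure depolarization with DiSC3(5), and calculate log10(survival with donor and drug / survival with drug alone). If protection and depolarization increase on glucose, retain the term and simulate both conditions, since neither necessarily represents tissue.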